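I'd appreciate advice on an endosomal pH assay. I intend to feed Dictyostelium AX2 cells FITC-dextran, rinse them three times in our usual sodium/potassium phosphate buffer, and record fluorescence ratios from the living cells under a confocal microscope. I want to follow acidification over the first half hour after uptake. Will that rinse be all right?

Yes. The buffer concern applies to isolated vesicles, which clump and lose acidity when prepared above about 25 mM monovalent ions. Experience varies between labs, so that calls for a buffer comparison if you ever isolate them. Your cells stay alive and whole, and their endosomes are not directly exposed to the rinse. Wash gently to remove free dextran, start imaging promptly, and time each reading from the end of loading. Calibrate afterward in high-potassium standards with nigericin, and keep your phosphate buffer for the washes.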